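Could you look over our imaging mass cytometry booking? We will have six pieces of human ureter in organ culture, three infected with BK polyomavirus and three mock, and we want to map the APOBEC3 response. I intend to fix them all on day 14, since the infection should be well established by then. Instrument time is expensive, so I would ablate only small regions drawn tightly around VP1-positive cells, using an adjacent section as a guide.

Push fixation back a week. On day 14 you would map plenty of viral protein and almost no APOBEC3. Around day 21, infected cells are still numerous and APOBEC3 is widespread near those being shed, mostly in cells without viral antigen. Tight outlines would cut those cells out.

Use your guide section to find inclusions, dissolving nuclei and VP1-positive cells leaving the surface. Keep VP1 and APOBEC3 in the same panel, and score antigen-positive and antigen-negative cells against mock. Book for day 21 tissue, with regions wide enough to include each focus's neighbours.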